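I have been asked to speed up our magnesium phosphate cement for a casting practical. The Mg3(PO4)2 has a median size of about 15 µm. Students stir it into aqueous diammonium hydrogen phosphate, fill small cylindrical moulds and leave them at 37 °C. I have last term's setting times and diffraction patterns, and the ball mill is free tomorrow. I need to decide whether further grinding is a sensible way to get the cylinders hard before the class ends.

I will mill a portion finer and time its setting against the present powder, keeping the solution and powder-to-liquid ratio fixed. More surface generally means faster dissolution and earlier hardening.

Is there any reason to hold back? There would be with a water-free glycerol paste, which has to draw water from its surroundings. Fine particles seem to obstruct that entry, so dittmarite, with one crystal water, forms in place of struvite, with six. But our students stir the powder into an aqueous solution. Water surrounds the grains from the start, so that argument for staying coarse does not apply.

I will take powder out after two milling times and measure each portion by laser diffraction in isopropanol. Then I will run setting tests in triplicate, noting whether the powder still wets easily and leaves enough time to fill the moulds. Our usual diffraction scan will confirm the products. The class can have the shortest grind that sets within the session.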